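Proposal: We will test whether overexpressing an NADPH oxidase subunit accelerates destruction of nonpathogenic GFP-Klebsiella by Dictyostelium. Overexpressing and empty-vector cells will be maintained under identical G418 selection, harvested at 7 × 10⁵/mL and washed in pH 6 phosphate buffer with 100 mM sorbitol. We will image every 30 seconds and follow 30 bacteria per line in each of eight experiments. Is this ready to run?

Review: Readers may wonder whether the selection drug affects killing, but both lines receive it equally. My attention goes to the choice of a reference at peak performance in a study meant to detect something better. As a baseline approaches the limit of an assay, the possible difference narrows while scoring error stays the same, which favours a false negative.

In early exponential growth, these amoebae need only 3–5 minutes to destroy Klebsiella. The overexpressor would have to gain visibly on six to ten frames, and eight careful experiments might leave us rejecting a correct hypothesis.

Please revise the harvest so that the control is slow. Cultures at 2–5 × 10⁶/mL can have a half-life of around 17 minutes with no obvious uptake defect. The evidence comes from one amoeba background, so calibrate the empty-vector line at 0.7, 2, 3.5 and 5 × 10⁶/mL. Commit to the lowest density giving 15–20 minutes with normal motility and feeding before you compare lines.

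Seed each line according to its own doubling time. With ten-hour doubling, 5.7 × 10⁵/mL reaches about 3 × 10⁶/mL in 24 hours. Record both harvest counts, since a denser control would mimic acceleration, and verify in each experiment that the control remains slow.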